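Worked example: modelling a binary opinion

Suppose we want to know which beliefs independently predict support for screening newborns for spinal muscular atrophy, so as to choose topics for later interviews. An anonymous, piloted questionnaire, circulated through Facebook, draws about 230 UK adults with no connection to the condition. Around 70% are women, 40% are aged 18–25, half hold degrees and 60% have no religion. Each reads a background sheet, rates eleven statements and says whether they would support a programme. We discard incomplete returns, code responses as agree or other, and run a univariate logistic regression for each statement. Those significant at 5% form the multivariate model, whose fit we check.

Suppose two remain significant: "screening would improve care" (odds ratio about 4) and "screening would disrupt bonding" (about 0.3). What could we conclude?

My first thought is about who answered. In a sample this young, female and educated, could demographics drive both the beliefs and the support? The skew alone wouldn't do that, since confounding needs a characteristic that varies within the sample and is tied to both. To manufacture an odds ratio of 4, or 0.3, it would need very strong links to each, roughly severalfold or more. I'd expect age, sex, education and religion to have much weaker links with support for newborn screening. Expecting better care and fearing for bonding are also direct reasons for an opinion, so demographics probably act partly through them. Adjustment might nudge the estimates, but I doubt it would erase either.

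Next I wonder about the selection of statements. If most people support screening, the model rests on perhaps a few dozen who don't, and overlapping beliefs will compete for significance. The survivors' odds ratios may therefore be somewhat inflated, and "improves care" may partly stand in for related ideas about early diagnosis. That would matter if I needed precise effects or a definitive ranking. For choosing interview topics it costs little, because interviews can explore those neighbouring ideas.

So I'd conclude that, among these respondents and holding the other modelled beliefs constant, those who agree that screening would improve care have about four times the odds of supporting it, while those who agree that it would disrupt bonding have about 70% lower odds. These are associations in odds, which don't establish causation or the level of support across the UK, and the statements that dropped out aren't thereby shown to be irrelevant. Both beliefs are sensible topics for the interviews, and I'd go ahead with them.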